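Dear colleague,

To collect living γδ T cells inclined to make interferon-γ, immunologists sort on a surface protein, NK1.1. That works in C57BL/6J mice. In FVB/n mice, for reasons nobody knows, the protein is higher on cells inclined to make IL-17, so a lung sort probably yields mostly the wrong kind.

The antibody stains perfectly well in both. Good staining shows that a molecule is present, but which cells own it must be established afresh in each setting. That brings me to your proposal.

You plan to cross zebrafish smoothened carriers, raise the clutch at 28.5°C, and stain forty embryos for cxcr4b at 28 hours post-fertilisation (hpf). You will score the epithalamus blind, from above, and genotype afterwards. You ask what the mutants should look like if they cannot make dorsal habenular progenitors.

You are also trusting one molecule to name a population, and in a different context it may name another. For NK1.1 read cxcr4b, for the second strain read a younger embryo, and for the IL-17 cells read pineal projection neurons. Expect a tidy patch on either side of the midline in mutants and siblings alike. You would be tempted to abandon a correct hypothesis.

Those early patches are chiefly pineal, and smoothened mutants keep them. At that age even a normal embryo has only a few positive habenular cells on the left, or none.

Unlike the immunologists, you can keep your marker, provided that you wait. Stain at about 36 hpf, adding HuC/D and a nuclear dye so that you can draw the pineal boundary in confocal sections. Score the left and right habenulae outside it, making sure that essentially all stage-matched siblings are positive. Then confirm any loss with brn3a at 48 hpf.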